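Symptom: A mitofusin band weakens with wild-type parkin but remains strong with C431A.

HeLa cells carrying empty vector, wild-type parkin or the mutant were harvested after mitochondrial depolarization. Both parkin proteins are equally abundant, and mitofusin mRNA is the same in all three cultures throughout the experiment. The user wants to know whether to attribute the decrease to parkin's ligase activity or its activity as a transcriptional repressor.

Interpretation: Catalytic-cysteine mutants mislead when wild-type parkin lowers a target's transcript and the mutation removes that repression too. Protein recovery then has two possible causes, which calls for moving intact parkin out of the nucleus with an export signal. In these cultures, wild type leaves the transcript unchanged, so relief of repression cannot explain the stronger mutant lane.

Action: Accept the comparison as evidence of ligase-dependent loss, most likely degradation. No relocalized construct is needed. Continue with the usual ubiquitination and half-life assays to confirm that mitofusin is being degraded.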